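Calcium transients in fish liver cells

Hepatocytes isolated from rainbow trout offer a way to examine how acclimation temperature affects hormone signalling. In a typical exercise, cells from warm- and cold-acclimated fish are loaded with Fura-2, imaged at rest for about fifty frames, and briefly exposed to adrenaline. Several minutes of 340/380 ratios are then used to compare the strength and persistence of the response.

A ratio cancels only those losses that affect both signals proportionally. When one fades faster, an assumed horizontal baseline misrepresents the transient, particularly its tail.

Begin instead by fitting D(t) = a·exp(−bt) to the field-averaged ratio preceding the hormone, allowing a rising or falling curve. The record's end is an unsuitable anchor, as recovery is frequently incomplete. Continue the curve across all frames and multiply each cell's ratio by D(0)/D(t) before subtracting its baseline and measuring the transient. Very brief or spontaneously active resting periods cannot support this extrapolation.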